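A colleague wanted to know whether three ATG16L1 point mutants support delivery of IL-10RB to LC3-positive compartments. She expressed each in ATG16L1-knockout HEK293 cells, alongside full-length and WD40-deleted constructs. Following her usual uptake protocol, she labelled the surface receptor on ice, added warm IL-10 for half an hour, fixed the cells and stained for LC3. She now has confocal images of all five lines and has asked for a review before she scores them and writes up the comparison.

The experiment needs repeating with bafilomycin A1 added before the ligand. After IL-10 alone, IL-10RB barely overlaps with LC3 even with full-length ATG16L1, probably because the encounter is brief. Her images are therefore unlikely to distinguish a working mutant from a defective one. Bafilomycin reveals the overlap and its WD40 dependence, probably by slowing trafficking and degradation.

She may object that the drug blocks V-ATPase-driven LC3 lipidation, which also needs the WD40 domain. That rules it out as a trap for LC3-associated phagocytosis, but sharing a domain requirement does not make this readout equally sensitive.

The repeat should go as follows.

1. Keep both controls, and consider stable LC3B expression at matched levels.
2. Pretreat every line with 75–100 nM bafilomycin in complete medium for one to two hours.
3. Label the surface receptor on ice with the drug present.
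4. Add warm medium containing bafilomycin and about 50 ng/ml IL-10 for 30 minutes.
5. Fix in 100% methanol at −20°C for five minutes, then stain for LC3.
6. Divide LC3-positive receptor vesicles by total receptor vesicles in each cell. Report the total too, since WD40 loss also lowers early vesicle numbers.
7. Because ordinary autophagosomes accumulate, include a drug-only sample and shift one channel to estimate chance overlap.
8. Score each mutant as (mutant − deletion)/(full-length − deletion).

The evidence is limited to engineered cells with ectopic LC3B, and these timings are suggestions. She should first find the shortest exposure that clearly separates her two controls, and leave the mutants unranked if none does. Her write-up should describe overlap under bafilomycin, which does not prove that LC3 was lipidated on the receptor's own membrane.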